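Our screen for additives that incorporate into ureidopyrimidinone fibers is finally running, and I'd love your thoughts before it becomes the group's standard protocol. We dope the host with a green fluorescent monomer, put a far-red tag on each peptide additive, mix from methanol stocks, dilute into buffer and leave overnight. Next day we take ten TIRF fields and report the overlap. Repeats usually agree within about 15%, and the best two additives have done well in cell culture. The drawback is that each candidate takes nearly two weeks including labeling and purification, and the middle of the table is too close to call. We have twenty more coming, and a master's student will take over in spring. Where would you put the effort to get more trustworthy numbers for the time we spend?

I'd put the effort into measuring incorporation without the tag. A far-red dye can pull a small peptide into the fibers or keep it out, so your ranking may partly reflect the label, however well it repeats. The cell results are encouraging, but they don't test the rest of the table. Dropping the labeling would also remove much of your two weeks.

Assemble the untagged additive with host as usual, separate the fibers, and quantify free and bound additive by HPLC or LC-MS. I'd start at 5 mol% additive and try ultracentrifugation at about 100,000 g for an hour, checking that the host really pellets. If it doesn't, try 100 kDa spin filters. Always run the additive alone, since aggregation or sticking to plastic looks like incorporation, and aim for at least 80% total recovery. Once established, this should handle a batch in a few days.

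Pilot it on six existing additives, two each from the top, middle and bottom, both tagged and untagged. If the pairs agree, your existing table gains real support. If they don't, trust the untagged values. Should neither separation work, loss of the additive's solution NMR signal on adding host is a useful alternative, though it needs more material. All of these measure association, so keep TIRF for the best three or four to see how they are distributed, using about 1% label and a second dye as a check.

I wouldn't take more fields or try to resolve the middle. With 15% scatter, report high, intermediate and low tiers from three independent preparations. For the imaging, use background-subtracted far-red intensity per fiber length within a mask drawn from the green channel, because overlap saturates and depends on thresholds.

Before spring, fix the methanol fraction, temperature and aging time, script the analysis, and include a strong and a weak reference in every run. Have the student reproduce the six pilot additives blind before starting on new ones.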